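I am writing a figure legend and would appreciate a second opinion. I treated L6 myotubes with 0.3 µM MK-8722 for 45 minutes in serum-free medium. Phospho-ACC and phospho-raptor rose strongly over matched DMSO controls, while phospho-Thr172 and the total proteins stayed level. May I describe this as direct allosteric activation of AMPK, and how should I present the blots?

This pattern arises when a drug binds AMPK and makes the existing enzyme more active, so substrates gain phosphate without any increase at Thr172. Attribution becomes difficult at a few micromolar MK-8722 and above, where energy stress can add AMP-driven activation, usually with rising Thr172. You used 0.3 µM, well below that range, and your level Thr172 agrees.

Go ahead and call it allosteric activation. Divide each phospho-signal by its total protein, express the ratio relative to DMSO, and plot the independent replicates. Give the dose, medium and exposure time in the legend.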